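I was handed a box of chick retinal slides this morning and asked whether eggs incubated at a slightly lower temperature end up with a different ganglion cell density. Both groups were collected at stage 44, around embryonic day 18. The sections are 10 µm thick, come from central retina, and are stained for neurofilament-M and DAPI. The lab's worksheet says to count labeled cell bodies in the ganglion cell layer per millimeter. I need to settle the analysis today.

Stage 44 is the detail that matters, because central retina is fully layered by then and its neurons were born many days earlier.

I would distrust this stain at days 3–6. At those ages, precursors of all the neuronal types turn on neurofilament-M, and several kinds move toward the vitreous, so appearance and location cannot identify them. I would then need Islet1 or Hu C/D with Prox1, plus a cholinergic exclusion at day 6.

That phase is long over in my slides. From about day 8, central labeling narrows to ganglion, horizontal and bullwhip cells and the fiber layers. Horizontal and bullwhip cell bodies sit in the inner nuclear layer, across the inner plexiform layer from where I will be counting. The worksheet is appropriate, and I will follow it. Switching to Islet1 would actually bring in other neurons at this age.

My plan is as follows.

1. I will have someone hide the group labels.
2. I will choose intact, perpendicular sections from the same region and distance from the optic nerve head, since density varies across the retina.
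3. I will image them with identical settings and trace the ganglion cell layer using DAPI.
4. I will count each nucleus in that layer that has neurofilament-positive cytoplasm around it, ignoring passing axon bundles.
5. I will divide by the traced length, using sections spaced far enough apart that no cell appears twice.
6. I will average within each embryo and compare the two temperatures using those averages.

I will also check that nuclear sizes are similar between groups, because larger nuclei show up in more sections. Then I can report neurofilament-positive ganglion cells per millimeter of central retina from the slides I already have.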